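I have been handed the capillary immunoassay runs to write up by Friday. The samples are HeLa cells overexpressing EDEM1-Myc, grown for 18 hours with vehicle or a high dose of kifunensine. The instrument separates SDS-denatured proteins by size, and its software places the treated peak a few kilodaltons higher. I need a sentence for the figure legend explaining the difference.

I want to write "retained mannose," but capillaries also respond to polypeptide length. Overexpressed EDEM1 can remain slower after lengthy kifunensine treatment even without its N-glycans. A lingering signal sequence, though unproven, would add about 2–4 kDa, much like the sugars, so size tells me little.

I will run both denatured lysates together, with and without complete PNGase F digestion. Whatever separation disappears, I can assign to glycans. Any remainder needs another cause, with signal retention as my hypothesis. Until then, my legend says only "migrated more slowly" and mentions both possibilities.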